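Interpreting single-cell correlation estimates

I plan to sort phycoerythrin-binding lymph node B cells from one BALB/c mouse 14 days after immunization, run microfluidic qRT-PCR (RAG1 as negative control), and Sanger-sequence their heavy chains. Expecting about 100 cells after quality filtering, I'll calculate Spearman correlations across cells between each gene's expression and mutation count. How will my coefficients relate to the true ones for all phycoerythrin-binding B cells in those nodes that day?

Your coefficients should approximate the true ones for reliably detected genes, to within roughly ±0.2 at 95% confidence.

With 100 cells, the standard error of a weak Spearman correlation is about 0.1, and it shrinks for stronger correlations. An observed 0.5 therefore suggests a true value of roughly 0.35–0.65, whereas 0.15 could easily be chance. Measurement noise will pull coefficients somewhat towards zero, mainly for transcripts near the detection limit.

Using one mouse would matter if you were generalizing across animals, but your target is the very population you are sampling. Clonal relatives are legitimate members of that population too. Report each coefficient with its confidence interval as an estimate for those nodes that day.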